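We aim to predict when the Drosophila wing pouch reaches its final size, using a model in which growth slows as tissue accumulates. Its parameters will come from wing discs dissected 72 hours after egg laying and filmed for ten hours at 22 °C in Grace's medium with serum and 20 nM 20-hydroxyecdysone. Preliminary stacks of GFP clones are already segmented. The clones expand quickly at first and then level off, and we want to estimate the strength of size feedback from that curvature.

Fitting will wait until we know whether the curvature depends on the medium. Extracellular adenosine can inhibit fly cell proliferation, and larvae clear it with secreted deaminases. Young explants may slow while looking intact, and our model would misread that slowing as size feedback and predict too small a pouch.

1. We will culture siblings from dissection with either vehicle or adenosine deaminase (ADA) at 8.3 ng/ml, adding 41.5 µl of a fresh 10 µg/ml dilution per 50 ml. Unimaged discs will control for light damage.
2. We will average three consecutive frames for each hourly clone volume, plot ln(V₂/V₁)/(t₂ − t₁) against time, and count late mitoses.
3. If ADA prolongs growth, we will estimate parameters from new ADA recordings and set the preliminary curves aside.
4. If it does not, we will examine oxygen, compression and insulin signalling before attributing anything to feedback.

Support for ADA is qualitative, so no correction factor can rescue the old curves. Any slowing that remains may also reflect culture, and the prediction will carry that caveat.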